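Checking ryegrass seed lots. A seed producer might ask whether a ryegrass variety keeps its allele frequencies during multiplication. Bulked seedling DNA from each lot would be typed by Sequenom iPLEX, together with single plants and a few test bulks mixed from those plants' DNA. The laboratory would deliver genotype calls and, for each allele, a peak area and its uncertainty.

The uncertainty beside each area deserves attention, because it can enter the estimate directly. In Black Tiger shrimp, deducting it can make homozygote clusters markedly narrower while heterozygotes change very little. It might also wipe out faint true peaks, so a ryegrass panel should be calibrated with and without the deduction.

For plants and bulks, let x be the A area less its uncertainty and y the B area less its uncertainty. Remove weak assays, for example those totalling under 3, set negatives to zero, and find p = atan2(y, x)/(π/2) in radians. Repeat with untouched areas.

In each version, estimate every SNP's three genotype means and standard deviations from the single plants. Translate bulk readings along straight lines connecting the AA, AB and BB means to frequencies of 0, 0.5 and 1, clamping at the ends. Relying on heterozygotes alone fails wherever homozygotes sit away from 0 and 1.

Where deduction separates the clusters better and the test bulks match their known frequencies at least as well, use it for the seed lots. Otherwise, use the calibration from untouched areas.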